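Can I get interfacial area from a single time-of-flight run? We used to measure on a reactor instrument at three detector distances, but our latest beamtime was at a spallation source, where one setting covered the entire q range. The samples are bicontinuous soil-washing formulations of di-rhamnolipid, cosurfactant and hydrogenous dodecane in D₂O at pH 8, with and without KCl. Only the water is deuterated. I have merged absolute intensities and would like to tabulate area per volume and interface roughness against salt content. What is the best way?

The q range may be sufficient, but first establish whether each sample has a Porod region. The usual law assumes one blurred contrast step. Bulky hydrated sugar headgroups probably add a third level whose scattering offsets the damping, lowering the fitted roughness and raising the area. This comes from the sample, so it applies equally to time-of-flight data.

1. Fit the peak alone with Teubner–Strey for the period d and correlation length ξ. Multiple scattering can depress ξ in strong scatterers.

2. Constrain the incoherent background independently, since a free background can hide excess intensity. Subtract it and fit I = Kq⁻⁴exp(−q²t²) provisionally.

3. Make the deciding plot, q⁴exp(q²t²)I against q, and look for a plateau after the peak. If a shoulder or rise survives plausible backgrounds and t values, reject the model without trimming the range. Your salt-free, deprotonated sample may have a shoulder across the entire tail. Don't count on multiple-scattering correction to remove it.

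4. Evaluate Q = ∫q²I dq identically for every sample. Then calculate S/V = πφ(1−φ)K/Q, where φ is the oil fraction of the oil-plus-water volume.

5. Check a = (d/2)(S/V)/[φ(1−φ)] against the bicontinuous expectation of about 6–7. Without salt, the area could be around half again too high. Agreement with K/(2πΔρ²) cannot clear it, because that uses the same K.

6. Plot log d against log S/V, leaving pronounced shoulders out of the fit. At fixed φ, expect a slope of −1. Salted samples help diagnosis, but you cannot borrow their areas for the salt-free one.

7. Tabulate d and ξ throughout. Mark S/V and t as apparent where there is a plateau. Elsewhere, withhold t and omit S/V or flag it as a probable overestimate.

The size of the bias is inferred without independently measured areas, and the shoulder's origin is unsettled. You would need contrast variation to assign it.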